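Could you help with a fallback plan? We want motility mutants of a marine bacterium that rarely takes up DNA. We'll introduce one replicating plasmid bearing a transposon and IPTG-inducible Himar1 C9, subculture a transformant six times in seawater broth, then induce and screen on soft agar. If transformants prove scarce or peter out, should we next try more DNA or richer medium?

Before either, I'd question the long stretch in which cells must live with a destructive function that is nominally off. Turning something down seldom removes it, and a responsive system can magnify what is left. Immunologists meet this when a protein mutated to escape T cells still activates them, probably because even a poor target is enough for such sensitive cells.

In your cultures, a little uninduced C9 could cut up donor plasmids or interrupt essential genes, with the losses multiplying at every subculture. It would look like bad transformation or poor nutrition. This probably underlies C9's failure in Chlamydia, but other bacteria tolerate it, so for yours it remains a hypothesis.

If the line falters, run empty-vector, transposon-only and transposase-only plasmids alongside it under selection. Should all struggle, work on delivery and medium. Should only the full donor fail, look for the most active transposase that will last through your expansion. Start with E137K alone, and add a riboswitch so that translation is restrained as well as transcription. Check it over all six subcultures and induce a larger population, keeping the weaker Q131R-only and wild-type enzymes in reserve.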